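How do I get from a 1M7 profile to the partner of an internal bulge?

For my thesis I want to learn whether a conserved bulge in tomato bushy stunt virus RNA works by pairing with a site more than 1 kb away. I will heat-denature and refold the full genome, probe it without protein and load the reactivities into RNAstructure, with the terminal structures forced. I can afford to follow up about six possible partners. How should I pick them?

Pick from two folds, one with your SHAPE restraints and one without, and don't disqualify anything for being reactive.

In this genome, prepared your way, the SHAPE-directed fold finds some functional long-range pairings and omits others. Suboptimal sampling and small parameter changes do not recover them. The omissions arise partly because some pairings are largely unformed in the refolded RNA. SHAPE averages flexibility over all the molecules, so it steers the model away from rare contacts.

1. Fold the whole sequence with unlimited pairing distance, starting with a SHAPE slope of 2.6 and an intercept of −0.8 kcal/mol.

2. Remove the SHAPE file and run it again with nothing else changed. This is cheap, but expect only partial recovery. The benefit rests on a single known pairing, and the rate of false leads is unknown.

3. Pool the long-range helices from the two optimal structures. Keep the restrained fold's candidates, because it finds functional helices that thermodynamics alone misses.

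4. See whether any known or covarying distant pairings are absent from both. If so, the first things to try are releasing your forced ends and running a pseudoknot-aware or direct complementarity search, since forced ends and pseudoknot exclusion may block pairings in both runs.

5. Pull out the candidates involving your bulge. Reactivity may help set their order, but a functional pairing can have a highly reactive strand or one that the model gives to another partner.

6. For each candidate, make a disruptive change in the bulge, a matching change in the partner, and the combination that restores pairing. Retest weak effects under competition, which can reveal defects that barely show in a mutant assayed alone.

Fill your six slots from the pooled list, including any partner found only by the unrestrained fold, and assign the bulge to the site where the compensatory combination rescues function.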